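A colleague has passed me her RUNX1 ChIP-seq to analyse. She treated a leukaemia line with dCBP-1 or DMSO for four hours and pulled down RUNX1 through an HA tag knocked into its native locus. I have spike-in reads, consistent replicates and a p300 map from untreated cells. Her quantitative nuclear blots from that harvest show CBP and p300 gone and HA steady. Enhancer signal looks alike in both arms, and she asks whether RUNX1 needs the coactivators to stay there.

Before trusting a flat result, I ask where the protein comes from. With a doxycycline-driven transgene, even brief CBP/p300 loss can raise expression, and the added protein could disguise weaker binding despite spike-in normalisation. In that setting I would measure abundance and, if necessary, adjust the inducer in each arm until the levels agreed.

Her RUNX1 is expressed from its own locus, so there is no inducible construct to be boosted and no dose to adjust. An endogenous protein can still change in amount, but her nuclear blots have already settled that.

I will therefore run the ordinary analysis. I will scale by the spike-in, divide sites into p300-rich and p300-poor groups using the untreated map, and compare degrader with DMSO signal within each group across replicates. If the numbers bear out the tracks, I will tell her that CBP/p300 is largely dispensable for keeping RUNX1 at those sites over four hours. I will limit the claim to maintenance over that window, and she has no need to repeat the ChIP.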